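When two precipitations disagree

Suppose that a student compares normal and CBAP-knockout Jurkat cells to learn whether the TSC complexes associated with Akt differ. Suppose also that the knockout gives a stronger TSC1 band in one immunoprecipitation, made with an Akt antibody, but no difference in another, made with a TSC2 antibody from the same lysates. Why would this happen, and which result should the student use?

This pattern is a real feature of Jurkat cells. Without CBAP, more TSC1 comes down with Akt, while complexes collected through TSC1, TSC2 or TBC1D7 show no change in composition. The Akt result is the one that answers the student's question.

The likely explanation is dilution. Only a minor fraction of TSC is recovered with Akt, and a subunit antibody collects complexes whether or not Akt is attached. An unchanged majority could therefore conceal a change in the minority. The small size of the pool is known, but its role in the disagreement remains unproven.

Why the TSC1 content changes is a separate matter. CBAP competes with TSC1 for the isolated TSC1-binding domain of TSC2. That does not settle whether Akt strips TSC1 from complexes or captures TSC2 that already lacks it.

The measurement can be made without resolving either point.

1. Lyse both lines in 1% Triton X-100 with 1% deoxycholate, which preserves the interaction.
2. Precipitate equal amounts of lysate with a pan-Akt antibody, so that capture does not depend on phosphorylation state. Include IgG and, if material permits, a subunit pulldown.
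3. Blot the eluates for Akt, TSC2 and TSC1, and quantify unsaturated bands.
4. Calculate TSC1/TSC2 and TSC2/Akt. A change in the former with the latter steady shows altered composition. A joint fall in both subunits indicates reduced binding.
5. If the pool's GAP activity toward Rheb is wanted, assay the Akt precipitate itself. Starting with 5 mg of lysate works, and TSC2-knockout cells supply the background.
6. Before claiming remodeling, test a kinase inhibitor and look for release of TSC1 from preformed complexes.

The TSC2 pulldown remains a valid description of the cell's complexes as a whole. For the complexes on Akt, the student should use the ratios from the Akt eluate and report a shift as altered composition of the recovered pool.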